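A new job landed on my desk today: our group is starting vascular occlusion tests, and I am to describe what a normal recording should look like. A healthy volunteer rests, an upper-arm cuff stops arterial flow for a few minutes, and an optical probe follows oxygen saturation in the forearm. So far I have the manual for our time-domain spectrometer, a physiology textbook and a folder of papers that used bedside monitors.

My first question about any published slope must be which instrument produced it. Those bedside monitors are continuous-wave devices, and borrowing their rates could make my prediction two to three times too steep. Converting textbook oxygen consumption into a slope carries the same risk. Nor can I argue that time-domain sensing goes deeper and must show a faster fall, since a bulk fit still blends muscle with skin and fat. That blending, or the monitors' scattering assumptions, might explain the disagreement, but the cause is unsettled.

I need values matched for instrument, spacing and muscle. For time-domain readings on brachioradialis at 2.5 cm, under roughly 4 mm of fat, I will sketch a baseline near 70% and a decline of about 4 points per minute. Baseline minus rate times duration gives 58% at three minutes. Recovery should run at about 1 point per second and then overshoot.

These expectations rest on narrow evidence. I will check them against first-minute slopes from a few volunteers, keeping the muscle fixed and verifying pulse loss.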